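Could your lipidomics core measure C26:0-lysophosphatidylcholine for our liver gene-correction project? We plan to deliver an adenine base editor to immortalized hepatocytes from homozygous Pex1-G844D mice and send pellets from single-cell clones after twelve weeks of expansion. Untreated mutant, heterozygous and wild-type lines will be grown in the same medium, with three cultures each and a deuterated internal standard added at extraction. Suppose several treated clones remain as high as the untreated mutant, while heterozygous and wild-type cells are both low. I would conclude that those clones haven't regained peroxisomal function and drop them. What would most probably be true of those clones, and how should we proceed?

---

The question is whether high C26:0-lysophosphatidylcholine in a clone really means that its peroxisomes still work poorly. The lipid accumulates when peroxisomal oxidation of very long chain fatty acids is impaired, and it is routinely measured by LC-MS/MS with a deuterated standard. Immortalization or serum lipids could blur the difference between genotypes, as could the residual activity of G844D. In this scenario, though, the mutant is high and both healthy lines are low in the same medium, so the marker discriminates in these very cells.

Could a corrected clone still carry old lipid? That might matter days after editing, but growth from one cell to a pellet dilutes the original material about a millionfold. Twelve weeks is also ample time to rebuild peroxisomal import.

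Next I wonder about partial correction. The low heterozygote shows that half the alleles suffice. Immortalized hepatocytes can be polyploid, so one corrected copy among many might fall short, and a bystander edit could spoil an otherwise corrected allele. Either way, the clone would still lack restored function, which is all that is being concluded. Clonal differences in fatty acid elongation could shift the level, but I doubt that they would lift several rescued clones all the way to the mutant value.

Those clones are most probably unedited or unproductively edited, and remain deficient in peroxisomal function. I am fairly sure of that reading. I would send the pellets as planned, express the results against the internal standard and per unit of protein, drop the clones that stay at the mutant level, and carry the low ones forward with the usual sequencing of the target site.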